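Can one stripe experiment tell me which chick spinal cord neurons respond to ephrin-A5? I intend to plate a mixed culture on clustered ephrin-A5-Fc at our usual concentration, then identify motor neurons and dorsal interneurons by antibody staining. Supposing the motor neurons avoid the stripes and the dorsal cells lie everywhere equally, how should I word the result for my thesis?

Writing "dorsal cells are unresponsive" would claim more than you measured. In embryonic mouse forebrain cultures, an EphB1-Fc coating that repels interneurons leaves striatal neurons evenly spread, yet they gather on a stronger one. That isn't established for your cells, so check.

Run a dose series alongside your usual coating, raising ligand and clustering antibody together. Give every dose an Fc-only control matched in molarity and antibody, and score each population separately, corrected for stripe area. If a preference appears with even controls, use that coating. Otherwise, with everything still even, write "no preference at these doses".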